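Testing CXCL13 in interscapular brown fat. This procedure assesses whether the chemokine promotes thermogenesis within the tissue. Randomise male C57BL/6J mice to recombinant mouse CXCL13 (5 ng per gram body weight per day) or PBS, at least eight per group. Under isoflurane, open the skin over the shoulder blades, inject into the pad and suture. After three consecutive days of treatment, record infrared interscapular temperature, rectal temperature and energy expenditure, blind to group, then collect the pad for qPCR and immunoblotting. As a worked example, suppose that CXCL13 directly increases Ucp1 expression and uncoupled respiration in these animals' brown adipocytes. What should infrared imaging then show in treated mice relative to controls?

The camera reads the skin directly over the pad, which is also the skin that has been cut and sutured. A wound only days old can be warm from inflammation, while scabs and uneven fur can alter the apparent temperature. To create or erase a treatment effect, however, these changes would have to differ systematically between groups. The PBS mice receive the same anaesthesia, incision, injections and sutures, and allocation is random, so surgery should mainly shift the baseline and add scatter in both. The dose is also small, about 125 ng daily for a 25 g mouse, and there is no particular reason to expect it to inflame the overlying skin appreciably.

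Treated mice should therefore show a warmer interscapular region than controls. Increased uncoupled respiration releases more substrate energy as heat, and the pad lies close enough to the surface for that heat to reach the skin. A difference of a few tenths of a degree to about 1 °C is a rough expectation, with some overlap between individual animals.

Compare the same region in awake mice at a fixed ambient temperature, camera distance and time of day. Rectal temperature may rise slightly or remain unchanged because core temperature is regulated, and energy expenditure may rise modestly. Higher Ucp1 mRNA and UCP1 protein in the pad would support attributing the warmer signal to brown fat thermogenesis.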